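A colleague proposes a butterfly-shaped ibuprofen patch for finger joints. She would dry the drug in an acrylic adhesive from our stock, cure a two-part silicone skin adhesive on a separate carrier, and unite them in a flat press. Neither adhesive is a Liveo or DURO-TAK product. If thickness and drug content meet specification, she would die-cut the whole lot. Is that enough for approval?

Layers can meet both specifications and still be poorly joined. In pirfenidone patches, Liveo MG 7-9850 silicone pressed onto DURO-TAK 87-2852 acrylic is left behind during removal, whereas over 10 mg/cm² applied wet and cured in place at 80 °C for 20 minutes stays attached. Her materials could differ, but the same weakness would leave silicone on fingers. She should glove-peel both constructions at about 10 and 20 mg/cm². If pressed strips survive that and excised skin, keep the press. Otherwise, approve a wet coat that peels cleanly, after assaying the heated ibuprofen.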